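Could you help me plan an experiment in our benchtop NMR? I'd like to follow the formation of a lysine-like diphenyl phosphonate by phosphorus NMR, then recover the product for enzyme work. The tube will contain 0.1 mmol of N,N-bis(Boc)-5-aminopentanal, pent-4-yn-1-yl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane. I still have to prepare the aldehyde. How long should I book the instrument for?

Your product signal will grow only as far as aldehyde, carbamate and phosphite combine, and with that bis-Boc aldehyde the yield is 5% or less. You could spend the whole booking collecting a barely visible peak. Use 5-azidopentanal, which gives around 60–70% with these partners.

Prepare it by heating 5-bromopentan-1-ol with aqueous sodium azide at 80 °C for 18 hours. Extract with ether and wash the extract free of inorganic azide before it encounters dichloromethane, copper or acid. Then oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature. These small azides can explode, so use little material, work behind a shield and never distil them.

Run the condensation in a stirred vial at room temperature, and take filtered samples for NMR so that the catalyst stays well mixed. Afterwards, pilot the amine release with polymer-supported triphenylphosphine in THF and water for 72 hours, filter, and verify that the alkyne and both phenyl esters are intact. Book the instrument to cover a 16-hour condensation of the azido aldehyde.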